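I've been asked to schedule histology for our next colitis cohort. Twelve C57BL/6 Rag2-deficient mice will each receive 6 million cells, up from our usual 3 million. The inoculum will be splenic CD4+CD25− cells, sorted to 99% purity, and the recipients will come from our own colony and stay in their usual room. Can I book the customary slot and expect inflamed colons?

Anyone would ask first about a change in gut flora, but the colony and room are the same as ever.

The doubling needs more thought. When transferred populations grow and act on each other, raising their numbers can set off a response that the smaller dose never supported, even at identical proportions. CD25-depleted whole splenocytes do this: 20 million cause colitis, whereas 40 million can leave mice healthy. That larger dose holds about 6 million conventional CD4 cells, exactly my number.

But rebuilding regulation takes three things together: that large CD4 pool, residual CD25−Foxp3+ cells, and B cells to let converted regulatory T cells accumulate. I'll have the first and presumably the second. My sort leaves essentially no B cells, though, and Rag2-deficient hosts make none. Purified CD4 cells still cause colitis at 6–10 million per mouse.

So I can expect disease. I'll inject the 6 million, weigh the mice as we always do, and book the customary slot for all twelve.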